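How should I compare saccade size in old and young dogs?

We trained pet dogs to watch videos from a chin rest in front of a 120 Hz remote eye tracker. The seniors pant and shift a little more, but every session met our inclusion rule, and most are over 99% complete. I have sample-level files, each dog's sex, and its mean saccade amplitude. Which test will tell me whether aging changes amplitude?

Most people would start with a t-test on the dog means, or a regression on age group and sex. Either could mistake poorer tracking for aging. At 120 Hz a saccade covers only a handful of samples, and a momentary dropout can shorten it, divide it or hide it. Large saccades last longer and are hit more often. A file that is 99% complete can still be affected if its gaps gather around eye movements.

Here is what I would do for each viewing task.

1. For each dog, calculate `percent_invalid = 100 * invalid samples / all samples` within the footage you analyze.
2. Compare seniors and youngsters on that number with a Wilcoxon rank-sum test, and graph amplitude against it.
3. Fit `amplitude ~ age_group + sex`, using one row per dog.
4. Fit `amplitude ~ age_group + sex + percent_invalid`, leaving the percentage continuous. This is the step that matters most. You only need a random intercept for dog if dogs contribute several rows.
5. Give both age effects and the loss slope, each with its confidence interval. Note whether the age effect moved toward zero or just became less precise.
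6. Confirm that old and young dogs share a range of loss, because the model cannot untangle them otherwise. If a couple of dogs dominate, rerun without them or use `log(1 + percent_invalid)`.

You may feel that panting is part of being an old dog and shouldn't be adjusted away. Do step 4 anyway. When panting makes the camera lose the pupil, the resulting small saccades tell you nothing about how the eye moved. Simply discarding the messiest sessions can leave the remainder unbalanced too.

Describe the age effect as robust to loss only if it holds in the second model. If it doesn't, say that aging and tracking quality can't be told apart here. A real effect remains possible, as frailer dogs might have both altered saccades and more dropouts. Direct evidence for the clipping mechanism is thin, so let your own two fits show how much loss matters.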